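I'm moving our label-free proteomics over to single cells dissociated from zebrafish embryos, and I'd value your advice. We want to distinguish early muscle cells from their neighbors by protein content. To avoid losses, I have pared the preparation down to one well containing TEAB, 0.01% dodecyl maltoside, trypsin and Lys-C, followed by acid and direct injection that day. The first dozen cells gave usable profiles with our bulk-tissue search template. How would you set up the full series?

I would restore reduction while still leaving out alkylation. Your pared-down mix lets cysteines stay in disulfides or oxidize, so you lose peptides that could help distinguish these cells.

1. Include fresh DTT in the existing mix, initially at 1 mM. Keep both proteases for more complete cleavage, and leave the detergent low.
2. As soon as digestion ends, bring the wells to roughly pH 2 and chill them. Acid suppresses thiol reoxidation, which suits your same-day injections. You would need alkylation if the peptides later returned to neutral or basic pH.
3. Edit the bulk template so that cysteine is unmodified. It probably assumes carbamidomethylation, which would hide the gain.
4. Verify the benefit in zebrafish, since not every group sees one. On a single plate, compare no DTT with 0.5, 1 and 2 mM, matching cell sizes and randomizing injections. Use neither match-between-runs nor multi-cell reference runs.

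Run the series with the least DTT that gives full cysteine peptide recovery without costing identifications or adding missed cleavages.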